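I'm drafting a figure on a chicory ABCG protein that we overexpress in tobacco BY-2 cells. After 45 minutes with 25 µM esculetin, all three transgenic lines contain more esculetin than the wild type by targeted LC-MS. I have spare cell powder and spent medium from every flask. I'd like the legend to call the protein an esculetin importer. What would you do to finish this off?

Hold that legend. BY-2 cells quickly attach sugars to coumarins, and an exporter can leave more free esculetin inside even as the far bigger glycoside pool shrinks. All three lines would mislead you alike.

Measure esculetin and its glycosides in both powder and medium, using esculin as your glycoside standard. Add up moles per flask to obtain cellular (C) and medium (M) totals, and confirm comparable recovery of the dose. Write "importer" only if C/(C + M) exceeds wild type and the medium is depleted. Reduced retention with enriched medium points to export.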